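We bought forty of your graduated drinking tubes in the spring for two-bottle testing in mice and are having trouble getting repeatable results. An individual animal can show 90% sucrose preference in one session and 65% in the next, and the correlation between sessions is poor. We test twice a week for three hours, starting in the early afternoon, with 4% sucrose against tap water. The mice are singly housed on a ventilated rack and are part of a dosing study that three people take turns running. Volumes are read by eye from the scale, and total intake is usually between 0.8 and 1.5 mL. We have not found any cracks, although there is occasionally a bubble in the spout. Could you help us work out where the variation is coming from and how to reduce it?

The likeliest cause is that intake is too small to read reliably by eye. With 1 mL consumed, just 0.25 mL of dripping or reading error between the tubes can take 90% to 65%. We suggest these changes, in order:

- Weigh the tubes to 0.01 g before and after testing, which also removes differences between readers.
- Increase intake by starting at lights off, as mice drink little during the light phase. Aim for at least 2 mL, testing overnight if your dosing schedule allows.
- Prevent drips and airlocks. Fill with room-temperature liquid, seat stoppers firmly, tap out bubbles and confirm flow. Fit tubes after docking the cage, with any automatic watering disconnected.
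- Check whether low scores follow tube position. If so, give 48 hours of two-bottle habituation and average sessions across both sides.
- Compare results by operator and time since dosing, and standardise both. An intraperitoneal injection just before testing, even of saline, can lower preference by raising water intake. This may not apply to your setup, so compare water volumes with and without injection. If they rise, give vehicle before daily sessions until they settle.

For a quick diagnosis, run several tube pairs on empty cages in the same rack, with all three people reading and weighing them. Disagreement indicates reading error, while losses above about 0.1 g suggest leakage. Please set aside any tubes that repeatedly leak or airlock and contact us about them.

Finally, 4% sucrose puts most mice near maximum preference, so correlation may stay low even with good measurements. If you need to resolve individual differences, pilot 1% in your next study.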